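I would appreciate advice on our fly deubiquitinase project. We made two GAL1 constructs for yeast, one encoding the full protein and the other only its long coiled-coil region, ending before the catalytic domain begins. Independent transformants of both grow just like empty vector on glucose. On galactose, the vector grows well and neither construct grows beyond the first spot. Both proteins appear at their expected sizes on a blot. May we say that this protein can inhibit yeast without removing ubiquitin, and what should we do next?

You may. I would hesitate if your inactive construct were a point mutant of a potent enzyme. Such mutants can keep a little activity, which strong induction makes sufficient to block growth, and the real difference may then show only under leaky expression on glucose. Your shorter construct has no catalytic domain, so it has no residual activity to amplify. Its galactose phenotype can be taken at face value.

For the final experiment, start fresh transformants in selective glucose and equalize them to an OD600 of 1.0. Place 4 µL drops of a fivefold series on each sugar, and photograph after three to five days at 30°C. Use the matching glucose rows as your control, and measure inhibition against the vector on galactose. Put the blot alongside.

State that the overexpressed coiled-coil region is sufficient to inhibit growth without catalysis. Keep the claim to that, since the full protein could have an additional catalytic effect. Your next useful experiment is to divide the coiled-coil region into shorter pieces and find which one carries the effect.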